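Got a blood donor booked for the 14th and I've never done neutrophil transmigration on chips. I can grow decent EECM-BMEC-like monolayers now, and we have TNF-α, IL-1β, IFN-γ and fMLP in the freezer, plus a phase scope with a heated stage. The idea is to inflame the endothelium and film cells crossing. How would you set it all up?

I'd use all three cytokines at about 10 pg/mL each. Customary ng/mL doses of this mix can strip serum-free EECM-BMEC-like monolayers, and even 25 pg/mL can open gaps. Your line and medium may differ, so rehearse before the 14th with 0, 1, 10, 25, 50 and 100 pg/mL, choosing a dose that raises ICAM-1 with full coverage.

1. Grow monolayers on chips with 3 µm pores if neutrophils must reach the lower compartment.
2. On the 13th, add the mix on top for 16 to 20 hours. Include untreated and fMLP-only controls. Check for gaps under phase next morning.
3. Isolate neutrophils by magnetic negative selection, keep at room temperature and use within two hours.
4. Wash the top gently, put 10 nM fMLP below in the fMLP controls and add roughly two neutrophils per endothelial cell above.
5. Film at 37°C in HEPES-buffered medium, every 10 seconds for 30 to 60 minutes. Count the fraction turning from phase-bright to dark as they slip underneath.

Add fMLP just before filming each of those controls, because the gradient fades.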